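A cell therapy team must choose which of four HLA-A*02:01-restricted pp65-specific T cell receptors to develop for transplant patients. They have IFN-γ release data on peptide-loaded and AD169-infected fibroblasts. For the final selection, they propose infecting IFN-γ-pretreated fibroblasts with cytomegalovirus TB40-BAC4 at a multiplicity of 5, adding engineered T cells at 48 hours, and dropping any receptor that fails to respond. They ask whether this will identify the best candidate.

Question 1. Could this rule discard a useful receptor?

Yes, it could discard all four. With such late addition, these targets may present too little pp65 to trigger release, despite pretreatment and the absence of US2, US3 and US6. The AD169 data offer little reassurance, since that strain's surplus pp65 probably masks the effect of US11.

Question 2. How can the team distinguish a weak receptor from a poorly presenting target?

They should compute (infected − uninfected) / (peptide-loaded − uninfected), measuring TB40-BAC4 samples without dilution. Using fibroblasts with both allotypes, they should also test an HLA-C*07:02-restricted IE-1 clone. If that clone responds and peptide recognition is intact, a ratio around zero suggests scarce pp65 presentation and cannot rank the receptors.

Question 3. What should the selection rest on?

It needs conditions shown to give a measurable response. Engineered cells added at infection can release IFN-γ within 24–48 hours at multiplicities of 0.1–1, with higher-avidity receptors doing better. Because experience differs across laboratories, the team should first vary timing, dose and effectors independently, using one virus preparation.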